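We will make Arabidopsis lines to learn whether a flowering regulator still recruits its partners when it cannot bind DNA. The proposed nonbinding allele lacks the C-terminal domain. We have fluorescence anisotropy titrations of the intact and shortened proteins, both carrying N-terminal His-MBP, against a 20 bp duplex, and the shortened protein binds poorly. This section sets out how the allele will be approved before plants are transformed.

Approval will rest on untagged proteins. MBP could cover a secondary DNA-binding surface that matters only once the C-terminal domain is gone, so sharing a tag does not make the existing comparison fair. The supposedly nonbinding allele might bind well in plants.

1. We will cleave both fusions and remove the tag, protease and uncleaved material.
2. Cleaved and uncleaved pairs will be titrated in replicate against about 1 nM labelled duplexes of 20, 40 and 60 bp, with buffer and GC content matched. Longer DNA allows contacts that a short probe misses.
3. For each condition, we will calculate R = KD(shortened)/KD(intact). If tagged R divided by untagged R departs from one beyond replicate error, the tag has altered the deletion's effect.
4. We will compare oligomeric states, since lost dimerization could itself affect partner recruitment.

The allele passes only if binding is lost with and without the tag at every length. If binding merely weakens, we will seek another allele. Plant experiments will use untagged proteins detected with an antibody that recognizes both.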